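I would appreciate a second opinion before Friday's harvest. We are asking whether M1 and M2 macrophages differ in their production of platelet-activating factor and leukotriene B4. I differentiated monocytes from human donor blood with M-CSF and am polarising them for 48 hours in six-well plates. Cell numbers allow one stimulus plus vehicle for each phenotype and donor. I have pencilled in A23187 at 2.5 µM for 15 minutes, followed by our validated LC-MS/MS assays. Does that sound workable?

Yes, keep that plan. The time to doubt a short ionophore treatment is when profiling polarised macrophages derived from mouse bone marrow. Their response can be small, and filter-sterilised Staphylococcus aureus-conditioned medium (1% v/v, 3 hours) usually brings out more of their cyclooxygenase and lipoxygenase products, although it does little for their platelet-activating factor. Your cells are human, and in human macrophages A23187 is an effective trigger for both of your analytes.

1. Handle each donor's M1 and M2 wells side by side, because donors vary widely and the comparison should stay paired.
2. Rinse away the polarisation medium and add 1.5 mL PBS with 1 mM calcium chloride. Remove any serum thoroughly, as it contains an enzyme that degrades platelet-activating factor.
3. Bring the test wells to 2.5 µM A23187 and give the vehicle wells an equal volume of solvent. Incubate for 15 minutes at 37 °C, with a reagent-only blank in parallel.
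4. Inspect the monolayers for damage, then draw the buffer into 3 mL ice-cold methanol containing deuterated standards for both analytes. Much platelet-activating factor stays with the cells, so extract the cell layer too if you want total production, retaining the protein pellet for normalisation.
5. Chill the samples at −20 °C for more than 2 hours, spin them down, and follow your validated extraction for each lipid.
6. Express the amounts per milligram of protein and divide stimulated by vehicle values to establish that the cells responded. Then compare M1 with M2 within donors.

Findings on stimulus strength are not uniform across labs, so analyse your first donor promptly and make sure that both lipids rise above vehicle and blank. With that confirmed, run the other donors in the same way.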